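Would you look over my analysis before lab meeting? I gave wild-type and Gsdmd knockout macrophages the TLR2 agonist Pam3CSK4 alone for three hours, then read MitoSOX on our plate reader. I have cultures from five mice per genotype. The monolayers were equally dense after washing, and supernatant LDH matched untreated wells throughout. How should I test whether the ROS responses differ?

Your existing readings are suitable for a standard comparison. Trouble comes when one genotype undergoes pyroptotic rupture and loses signal, in which case you would add 5 mM glycine to retain cells with their pores still active. You supplied only a priming signal, and your baseline LDH shows there is no lysis to suppress. Subtract blanks, calculate stimulated over untreated fluorescence for each mouse, and compare the log ratios between genotypes with a t test. Give the confidence interval too, and treat mice as the replicates.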